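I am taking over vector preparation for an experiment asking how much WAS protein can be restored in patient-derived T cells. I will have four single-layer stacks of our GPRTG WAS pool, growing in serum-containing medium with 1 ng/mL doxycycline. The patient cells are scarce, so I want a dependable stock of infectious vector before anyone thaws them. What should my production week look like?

The main thing is to resist washing the layers at induction. It would feel thorough, but with this pool in stacks it gives less infectious vector overall and more scatter between batches. Leftover doxycycline doesn't call for it, because changing the medium is enough to start production.

I'll seed 2 × 10⁴ cells/cm² and allow 96 hours of growth. After induction I'll feed daily, throw away the 24-hour medium and save everything from 48 hours on. On induction day itself, I'll simply pour off the old medium and add doxycycline-free medium.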